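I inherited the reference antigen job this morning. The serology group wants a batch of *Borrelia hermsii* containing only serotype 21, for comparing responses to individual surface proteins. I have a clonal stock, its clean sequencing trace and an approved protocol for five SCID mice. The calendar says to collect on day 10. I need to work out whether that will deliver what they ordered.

Most people would keep day 10 and trust the missing antibodies to preserve the serotype. But switching is spontaneous, so I should expect most cultures by then to show variants alongside the founder. I will aim earlier and keep outgrowth brief. Day 3 is only a candidate, because the sparse evidence for undetectable switching then comes from mice with intact immunity. Typing successive pilot samples will settle my date. I will also compare each culture's vmp expression-site digest and trace with the stock's, and combine only those pure enough for the serology group.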